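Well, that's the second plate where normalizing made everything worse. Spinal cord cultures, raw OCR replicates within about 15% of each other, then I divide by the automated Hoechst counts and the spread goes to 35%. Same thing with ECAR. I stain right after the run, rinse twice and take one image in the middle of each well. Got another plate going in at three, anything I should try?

For the three o'clock plate, skip both rinses and image as much of each well as you can. Since OCR and ECAR both get worse after division, the counts are probably adding the noise. My first suspect is cells washing off, because they're easily dislodged after mixing and mitochondrial inhibitors. A close second is that single central image, since spinal cord cultures rarely grow evenly.

Before the run, take quick brightfield pictures of several wells. Afterward, add concentrated Hoechst straight into the assay medium to about 2 µg/mL final and leave it for 15 to 20 minutes at 37°C. It doesn't need washing out. You can also include it in the last injection at ten times the final concentration, assuming the usual tenfold dilution. Tile the whole well at 4x or 10x, or take at least five fields at the same positions in every well.

To find the culprit, compare the spread using central counts with the spread using whole-well counts from those same images. Then rinse six wells your usual way and rescan them. Improvement with tiling points to sampling, while uneven losses after rinsing point to detachment. You may have both. If you still have the last plate, look now for bare patches or peeling edges.

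Also check the segmentation outlines on a few existing images, because clumped nuclei often get counted as one. If that's happening, adjust the object splitting, or try background-subtracted total Hoechst intensity from unsaturated images. Should the clumps prove uncountable, gently remove the medium, freeze the plate and use CyQUANT, ideally on a run without Hoechst, which can interfere.

A raw spread of 15% is respectable for primary cultures. For acute treatments on one evenly seeded prep, you can reasonably report raw rates or percent of each well's baseline, which may rescue your last two plates too. You'll still need reliable counts if the groups differ in survival or growth.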